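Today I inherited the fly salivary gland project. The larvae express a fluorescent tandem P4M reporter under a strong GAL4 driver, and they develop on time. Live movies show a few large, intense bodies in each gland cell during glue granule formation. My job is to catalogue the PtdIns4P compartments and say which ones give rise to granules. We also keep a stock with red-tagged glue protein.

A lipid reporter occupies the lipid it detects, so enough of a tight binder can obstruct traffic and build a compartment of its own. In Toxoplasma, strongly expressed P4M produces a Golgi-like spot that is really a mass of small vesicles full of granule cargo, and growth carries on regardless. Competition for the lipid is the likely explanation, though unproven. Flies need their own test, and a tandem domain with a strong driver gives me good reason to run it.

So the catalogue waits until I have looked at glue. I will image the red cargo in stage-matched glands with no reporter, with our reporter and with a non-binding version, keeping the settings identical. From red alone, I will record whether granules are scattered, clumped or missing. If clumps accompany only the binding reporter, I must treat those bodies as induced and cannot list them as normal granule precursors.

For the real map, I want a gentler driver and a single weak binder such as GOLPH3. Even then, I will group cells by reporter brightness and accept only groups whose glue looks like that in reporter-free glands.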